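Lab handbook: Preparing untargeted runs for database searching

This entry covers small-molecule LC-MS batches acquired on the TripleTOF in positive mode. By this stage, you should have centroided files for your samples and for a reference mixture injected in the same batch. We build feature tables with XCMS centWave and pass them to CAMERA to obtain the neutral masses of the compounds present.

In these files, adducts and fragments often fall below intensity 100. The default prefilter demands three scans reaching that level, so it can leave protonated ions without the partners CAMERA needs.

1. List the reference compounds' companion ions from raw spectra, because counting only [M+H]+ hides losses.
2. Begin with `prefilter = c(0, 0)`, because lowering `snthresh` cannot restore discarded traces.
3. Use `groupFWHM` and keep any `groupCorr` cutoff lenient, because true partners can differ in shape.
4. Accept stricter settings only if those companions remain, because intensity scales vary between setups.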